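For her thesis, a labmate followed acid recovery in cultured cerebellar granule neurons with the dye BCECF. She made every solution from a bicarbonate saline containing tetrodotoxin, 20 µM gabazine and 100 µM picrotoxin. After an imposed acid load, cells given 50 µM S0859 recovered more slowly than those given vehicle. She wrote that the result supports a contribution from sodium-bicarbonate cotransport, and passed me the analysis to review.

Neuronal data collected with S0859 can reflect lost GABA-A responses as well as reduced transport, because 50 µM can inhibit both. That matters when working receptors contribute to the measurement. Here, gabazine and picrotoxin kept them blocked in both groups throughout, so receptor inhibition cannot explain the difference.

I told her to continue as planned. She should compare recovery slopes at matched intracellular pH across independent cultures, and report vehicle minus drug as the S0859-sensitive component. Her interpretation is reasonable, and this assay needs no additional receptor recordings.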